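Mouse cauda sperm don't need to be attached to the well for Seahorse XFp measurements. About 8 × 10⁶ unattached sperm per 200 µl well give steady oxygen consumption (OCR) and extracellular acidification rates through a run of about 50 minutes, once the first two cycles are discarded. This holds with or without capacitating preincubation.

Such a dense suspension might be expected to run out of oxygen. Oxygen does fall markedly during each reading, but it recovers fully during mixing and waiting, and the uncoupler FCCP still raises respiration. This replenishment is a plausible reason for the steady rates.

The rationale for the high load is that the instrument reads a temporary 2 µl chamber, which holds just 1% of an even suspension. Expect to use more sperm than with attachment; two mice supply one plate. This load works, but isn't an established optimum or minimum.

**A workable procedure**

1. Prepare sperm at 100 × 10⁶/ml, completing any capacitation beforehand. Add 80 µl to each of six wells, leaving two blanks.
2. Centrifuge at 1,300 × g for one minute in each orientation and remove the supernatant.
3. Add 200 µl of modified Tyrode's medium to every well, resuspending the cells. Use NaCl in place of HEPES and bicarbonate, at pH 7.4 and 37°C.
4. Equilibrate for 12 minutes. In each cycle, mix for two minutes, wait for one and measure for three. Average cycles three to six for the baseline.
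5. Afterwards, mix each well and count a 10 µl sample. Rate per sperm = measured rate / (sperm per µl × 2 µl).

This normalization assumes even dispersion, which isn't established. Sperm lying under the sensor would inflate per-sperm rates, and groups that settle differently could seem to differ in metabolism. Steady rates don't exclude this, so look for settled cells before mixing to count.

**Limits**

After capacitation, FCCP-stimulated OCR doesn't level off within three readings, so maximal respiration may be underestimated. Preserved motility isn't established, so if it matters, compare sperm from drug-free wells with a time-matched aliquot. The method works with B6D2F1 mice on the XFp. Other strains or species, other instruments and poorly motile sperm remain open.

**The decision**

Whatever your sample, run a pilot of eight untreated cycles, then add rotenone and antimycin A (1 µM each). If oxygen recovery is incomplete, first try longer mixing or fewer cells. If raw oxygen recovers fully every cycle, rates are flat from cycle three and the inhibitors lower OCR, proceed without attachment.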